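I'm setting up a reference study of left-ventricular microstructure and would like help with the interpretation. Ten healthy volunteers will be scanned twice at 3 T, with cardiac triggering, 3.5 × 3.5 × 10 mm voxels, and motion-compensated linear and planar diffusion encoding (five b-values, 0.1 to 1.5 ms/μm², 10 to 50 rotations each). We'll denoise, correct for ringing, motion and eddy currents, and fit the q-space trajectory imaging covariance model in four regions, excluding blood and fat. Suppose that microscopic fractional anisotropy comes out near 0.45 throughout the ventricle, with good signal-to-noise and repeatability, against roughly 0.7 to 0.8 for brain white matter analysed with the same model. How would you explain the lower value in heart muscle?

The obvious reading is that water movement is less directional at the cellular scale in myocardium than in white matter. Axons are mostly around a micrometre across and often myelinated, so they strongly restrict transverse motion. Cardiomyocytes are roughly 15 to 20 μm wide, while water travels only about 10 μm during an encoding lasting tens of milliseconds. Much of it therefore moves sideways fairly freely. As a rough illustration, local axial and radial diffusivities of 2.0 and 0.9 μm²/ms give an anisotropy near 0.46, whereas lowering the radial value to 0.45 gives about 0.74.

What could undo this reading is the spread of fibre directions. Myocyte orientation rotates by roughly 120° across the wall, so your voxels span tens of degrees, which does lower conventional fractional anisotropy. However, combining linear and planar encoding lets the covariance model separate the shape of local diffusion tensors from their alignment. For that rotation to lower microscopic anisotropy substantially, individual water molecules would have to sample different orientations during the encoding. Over 10 μm, the transmural rotation is only about a tenth of a degree, far too little to matter.

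The cellular explanation therefore holds. A value near 0.45 is reasonable for healthy myocardium under your protocol, and mainly reflects wide, unmyelinated cells that restrict transverse diffusion much less than axons do.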